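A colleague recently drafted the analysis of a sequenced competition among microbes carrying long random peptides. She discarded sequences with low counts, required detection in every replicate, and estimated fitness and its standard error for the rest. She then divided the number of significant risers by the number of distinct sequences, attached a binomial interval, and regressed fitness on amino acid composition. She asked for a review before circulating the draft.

The rate, interval and regression all assume that every distinct sequence is a separate random draw, and the draft has not checked this. Library construction and later mutation can create families whose members differ by only one or two residues. Neither filter excludes them, because they can be plentiful and present throughout the replicates.

The consequences can be large. If a fifth of the sequences descend from one successful clone, that single success may be counted as a fifth of the library. An unsuccessful clone would depress the rate instead. Both make the interval too tight, and whichever amino acids the clone happens to contain can look predictive. How much redundancy to expect is not well established, so the revision should measure it.

First, she should calculate Hamming distances across whole peptides, constant regions included, substituting edit distances if lengths vary. On a plot, unrelated pairs will gather around L(1 − Σp²), usually about 0.94L, for L randomized positions with residue frequencies p. At these lengths, close pairs indicate relatives.

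Second, she should build single-linkage clusters over many cutoffs and adopt a value from a range where assignments do not change. Failing that, she should review alignments and present the sensitivity to the cutoff. A table of family sizes and their apparent hits will show how much is at stake. If it contains only singletons, her calculations can stay.

Third, she should recalculate the rate and interval as significantly rising representatives out of total families, stating the number of sequences as well. Each representative must be chosen for the highest precision, w = 1/SE², because picking the fittest member would inflate the rate.

Fourth, the regression needs a random effect for family. An interpretable R² comes from reducing each family to Σwx/Σw with weight Σw. Since plentiful singletons shrink the mixed model's residuals, the conclusions should also survive a fit to representatives only.

The draft should also acknowledge that clustering cannot recover peptides lost to early selection or filtering, and that beating the population mean does not establish a benefit.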